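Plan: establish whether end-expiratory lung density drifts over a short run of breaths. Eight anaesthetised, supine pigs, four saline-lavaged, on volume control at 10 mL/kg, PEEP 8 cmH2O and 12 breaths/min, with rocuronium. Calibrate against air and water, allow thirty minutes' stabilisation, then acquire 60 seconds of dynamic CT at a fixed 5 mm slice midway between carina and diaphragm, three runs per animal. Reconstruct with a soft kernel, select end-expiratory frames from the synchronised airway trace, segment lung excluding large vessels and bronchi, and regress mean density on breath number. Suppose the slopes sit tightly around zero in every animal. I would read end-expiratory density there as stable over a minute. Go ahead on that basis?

Could the density be drifting while the slopes still come out flat? My first thought is the fixed slice, because lung moves along the body axis during breathing and different tissue passes through the plane. That would matter when comparing inspiration with expiration. Here, though, every selected frame comes from the same phase, in a paralysed animal at constant PEEP and tidal volume, so nearly the same tissue should return each time. A progressive change in resting volume would more likely create a slope than hide one.

Timing is my next concern. At 12 breaths per minute, each cycle lasts five seconds, which should leave a fairly quiet end-expiratory period for the airway trace to identify. Cardiac motion and small frame selection errors would mostly add scatter, and tightly grouped slopes across three runs per animal would argue against that masking much. Scanner drift would have to cancel the biological change in every pig, which seems implausible.

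Segmentation deserves more thought. A mask that dropped newly collapsed tissue could blunt a density rise in the lavaged animals. However, the stated exclusions are large vessels and bronchi, and progressive loss of aeration would generally shift the retained lung towards higher density too. Likewise, dependent collapse could be offset by inflation elsewhere, but the quantity being tested is the slice mean, which would then really be stable.

Finally, thirty minutes of stabilisation may let early derecruitment finish, and twelve or so breaths cannot exclude slow change over an hour. Density could also swing considerably within each breath. These would undermine a claim about the whole lung, longer periods or cyclic recruitment, but the proposed reading makes none of those claims.

I would go ahead as planned. With slopes tightly around zero in every animal, I am fairly confident that the risk of missing a meaningful drift in mean end-expiratory density, in that slice over that minute, is low.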